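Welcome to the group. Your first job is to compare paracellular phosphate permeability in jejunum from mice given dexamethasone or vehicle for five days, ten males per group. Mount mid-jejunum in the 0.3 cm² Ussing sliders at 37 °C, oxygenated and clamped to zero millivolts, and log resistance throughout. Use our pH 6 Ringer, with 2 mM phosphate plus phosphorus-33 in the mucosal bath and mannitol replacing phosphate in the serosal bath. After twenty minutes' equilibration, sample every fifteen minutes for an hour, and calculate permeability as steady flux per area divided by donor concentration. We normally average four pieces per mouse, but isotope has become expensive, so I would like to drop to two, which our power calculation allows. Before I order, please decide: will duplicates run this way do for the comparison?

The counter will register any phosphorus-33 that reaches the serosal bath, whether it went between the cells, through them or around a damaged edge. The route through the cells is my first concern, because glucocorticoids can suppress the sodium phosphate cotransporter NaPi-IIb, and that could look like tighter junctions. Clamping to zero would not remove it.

What matters for your comparison is the carrier's share of the difference between groups. It is sparse in mouse jejunum and should be saturated at 2 mM, which tempts me to neglect it. But even a modest component could supply the whole treatment effect if dexamethasone suppresses it and leaves the junctions alone.

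Whether it is large enough to see is something only experiment can reveal, and the evidence so far is limited. At 2 mM, mouse jejunum can move appreciably more phosphate towards the serosa than back, which diffusion under a zero clamp cannot explain. The proportion in our mice is unknown, so I would measure it in both groups.

My answer is no to duplicates run this way. Order for two pieces per mouse, but I will reverse both the 2 mM gradient and the tracer in the second. Where absorption exceeds reverse flux, I will use reverse flux for paracellular permeability and analyse the excess separately. Edge damage would inflate that estimate, so I will reject pieces with unusually low or collapsing resistance. I will also recheck the power for ten mice per group with a single reverse piece each before the order goes in, since your calculation assumed an average of two.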